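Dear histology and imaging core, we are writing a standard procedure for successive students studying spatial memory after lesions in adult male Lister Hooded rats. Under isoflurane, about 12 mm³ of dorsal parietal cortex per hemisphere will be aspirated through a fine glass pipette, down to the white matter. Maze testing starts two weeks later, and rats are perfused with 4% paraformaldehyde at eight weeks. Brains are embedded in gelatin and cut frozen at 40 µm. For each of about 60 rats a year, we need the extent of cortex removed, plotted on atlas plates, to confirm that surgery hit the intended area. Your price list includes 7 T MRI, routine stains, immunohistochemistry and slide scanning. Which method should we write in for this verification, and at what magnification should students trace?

Aspiration leaves a cavity, so the measurement you need is the boundary between cortex and missing cortex. Assuming a cortical thickness of about 1.5 mm, 12 mm³ corresponds to 8 mm² of surface, or a hole roughly 3 mm across. That is visible to the naked eye.

Could a routine stain miss damage that matters? With an excitotoxin, tissue can remain standing after its neurons have died, which can make NeuN worthwhile. Here the tissue is removed, and by eight weeks any scarred rim should show in a Nissl stain as gliosis and lost lamination. NeuN or GFAP might refine that rim, but by too little to change an atlas plot. Nissl also shows whether the pipette passed through the white matter into the hippocampus, the error that matters most for spatial memory.

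The cavity may change shape over eight weeks, and its edges can tear during cutting. However, gelatin supports the margins, and plotting against surviving landmarks such as the midline, hippocampus and thalamus accommodates moderate distortion. MRI would avoid cutting artefacts, but it would see the same long-term collapse with poorer anatomical detail. Its real advantage would be identifying misplaced lesions before maze testing, which you haven't asked for and which is unlikely to repay 60 scans a year for surgery done under direct vision.

Sampling is not limiting either. Every fifth section gives 200 µm spacing and about 15 sections through such a lesion. High magnification would add cellular detail that is lost on transfer to a plate, while taking the landmarks out of view.

I am confident that the conventional method is right here. Write in cresyl violet on every fifth coronal section through and just beyond the lesion, slide scanned at the lowest standard resolution. Students should trace onto the matching atlas plates at low power, equivalent to a 1× to 2× objective, with the whole section in view.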